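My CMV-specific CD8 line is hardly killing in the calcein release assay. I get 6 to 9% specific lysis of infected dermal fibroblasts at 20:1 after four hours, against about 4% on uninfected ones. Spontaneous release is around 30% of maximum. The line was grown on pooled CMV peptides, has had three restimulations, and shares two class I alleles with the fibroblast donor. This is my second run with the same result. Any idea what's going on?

My best bet is that the infected fibroblasts aren't displaying the epitopes your line recognises. CMV strongly downregulates class I through US2, US3, US6 and US11, so even good T cells can kill poorly by 48 to 72 hours after infection. A close second is the HLA match, since three restimulations can narrow a line to one or two specificities, and these may not use either shared allele. Less likely are a low infection rate or a line that has lost specificity or killing capacity.

One plate should separate these. Compare uninfected and infected fibroblasts, each with and without your peptide pool (1 µg/mL per peptide for an hour, then washed), and add pulsed and unpulsed autologous PHA blasts or LCLs. Stain spare fibroblasts for IE-1 and class I.

If pulsed fibroblasts die but unpulsed infected ones don't, the line and match are fine. With fewer than about 70% IE-1-positive cells, retitrate the virus and use an MOI of 3 to 5. If infection is good, test at 6 to 24 hours, which mainly helps pp65 responses, and try 100 U/mL IFN-gamma for 24 to 48 hours before infecting, rechecking the infection rate. With a clinical-like strain such as TB40, A2-restricted pp65 cells added at 48 hours may see nothing despite IFN-gamma, probably because it supplies less pp65 than AD169. This varies between labs, so if that's your combination, check with AD169 alongside. A US2 to US11 deletion virus is the fallback.

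If only the pulsed autologous cells die, suspect the restriction. Map it using partly matched cells and change fibroblasts, or regrow the line on peptides presented by the shared alleles. Check that the match holds at four-digit resolution too.

If nothing dies, check the peptide response by IFN-gamma and CD107a staining. Go back to an earlier freeze or enrich the responders if it's weak, and assay about 7 to 10 days after restimulation.

Your 30% spontaneous release is tolerable for calcein and wouldn't hide strong killing, but use separate spontaneous and maximum controls for each target condition. Fibroblasts can also die slowly, so if the T cells degranulate without much lysis, switch to an overnight flow or impedance assay.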